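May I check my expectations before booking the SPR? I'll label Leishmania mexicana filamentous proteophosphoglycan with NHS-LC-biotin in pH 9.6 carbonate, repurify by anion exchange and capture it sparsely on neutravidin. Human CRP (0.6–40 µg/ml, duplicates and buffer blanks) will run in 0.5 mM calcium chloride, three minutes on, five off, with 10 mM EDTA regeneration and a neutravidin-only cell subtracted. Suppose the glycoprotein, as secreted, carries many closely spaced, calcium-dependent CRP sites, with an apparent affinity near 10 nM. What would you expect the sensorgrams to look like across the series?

I'd expect clear, concentration-dependent binding, with curves crowding together at the top of the series, slow dissociation in calcium and a sharp return to baseline with EDTA.

Taking pentameric CRP as 115 kDa, your range is roughly 5–350 nM. With an apparent affinity of 10 nM, that means about one-third occupancy at the bottom and over 95% at the top, at equilibrium. The lowest injections will probably still be climbing at three minutes, while the highest should rise quickly and approach a plateau.

With sites so close together, one pentamer can engage several at once and rebind readily, so much of the signal should remain after five minutes. At high CRP, competition leaves some pentamers with fewer contacts, giving a faster initial drop before the slow tail. Sparse capture won't remove this, since the sites cluster within each molecule. A 1:1 fit may therefore be imperfect, and the affinity will include avidity.

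Could labelling at pH 9.6 spoil the sites? NHS esters mainly modify lysines and amino termini, whereas CRP should recognise the phosphoglycans, which offer no such amines. Their phosphodiester links are chiefly acid-labile, and stripping the chains with base takes harsher conditions than ordinary carbonate labelling. A few biotins among so many sites should make little difference.

Duplicates should overlay after regeneration and subtracted blanks should be flat, so I'd book the instrument.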